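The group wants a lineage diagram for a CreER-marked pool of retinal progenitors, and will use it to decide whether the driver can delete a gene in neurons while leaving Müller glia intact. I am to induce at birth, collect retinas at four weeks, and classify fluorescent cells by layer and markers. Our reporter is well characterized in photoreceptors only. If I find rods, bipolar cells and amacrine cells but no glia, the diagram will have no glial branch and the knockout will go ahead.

The missing branch would carry the whole knockout design, and it is the part I could least defend. If glia recombine without becoming visible, we could delete the gene in them and blame the phenotype on neurons.

Reporters can mislead in just this way. With TRE-tdTomato-sypGFP, early-born olfactory bulb neurons consistently look accessory-specific even though main bulb mitral cells are tagged too. That need not carry over to our retinal line, but bright rods and additional retinas cannot settle it.

I will pair our reporter with an established Müller glial driver, induce when those cells recombine abundantly, and examine four-week retinas with my usual imaging. Sox9 staining in the inner nuclear layer will identify the glia. If they are plainly fluorescent, their absence from my tracing means something. Otherwise I will repeat the neonatal induction, with the same driver and dose, using a reporter that shows Müller glia well, and draw every branch that either reporter reveals.

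For now the glial branch stays marked as unresolved, and the choice of knockout driver waits for that control.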